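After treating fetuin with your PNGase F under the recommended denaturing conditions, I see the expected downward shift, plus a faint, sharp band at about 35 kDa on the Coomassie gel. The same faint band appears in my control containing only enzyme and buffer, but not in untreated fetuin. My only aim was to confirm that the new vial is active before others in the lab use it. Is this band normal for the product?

Yes, that band is normal. It is PNGase F itself, which runs at about 35 kDa, and that is why it appears in your enzyme-only control but not in untreated fetuin. The downward shift confirms that the vial is active, so it is ready for the lab to use.

Two things are worth passing on to your colleagues:

- Anyone whose protein runs near 35 kDa should include an enzyme-only lane, so they don't mistake the enzyme for their deglycosylated product.
- When denaturing with SDS, they should add NP-40 to about 1% before the enzyme, since SDS otherwise inhibits it.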